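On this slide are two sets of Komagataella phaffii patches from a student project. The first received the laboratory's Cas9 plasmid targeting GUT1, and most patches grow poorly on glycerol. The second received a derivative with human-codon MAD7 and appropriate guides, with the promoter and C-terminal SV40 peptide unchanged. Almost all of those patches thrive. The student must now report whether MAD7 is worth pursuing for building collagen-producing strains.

A quick verdict that MAD7 barely works in this yeast would blame the enzyme for what may be a poor choice of tag. That SV40 peptide is a nuclear localization signal, and its success on Cas9 does not carry over. Exchanging it for the signal from the host protein Set7 can lift disruption from a few percent to more than half.

So have the student put one Set7 signal at the C terminus and test it alongside the original, with identical guide and promoter. Better still, try each signal on several MAD7 coding sequences, because the two choices interact. Patch 40–70 randomly chosen transformants per construct onto glycerol, and count how many colonies each transformation yields. Don't rely on recoding for the host, which can leave you with few colonies and no edits.

We have little evidence on how widely this ranking holds, so try the winner on other genes and sequence for frameshifts. Even after tuning, expect Cas9 to be more dependable when you are free to use it.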